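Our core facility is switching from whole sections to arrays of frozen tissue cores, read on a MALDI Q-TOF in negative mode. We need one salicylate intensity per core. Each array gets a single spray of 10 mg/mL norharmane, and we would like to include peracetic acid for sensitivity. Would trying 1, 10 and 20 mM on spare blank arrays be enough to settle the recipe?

No, because the gain sits near 5 mM, between a nearly ineffective 1 mM and a harmful 10 mM. Cores need a good crystal layer just as whole sections do.

Load blank cores of each tissue equally with salicylate, in triplicate. Coat separate arrays with 0, 2, 3.5, 5 or 7 mM, and express mean salicylate intensity relative to zero. Check crystals on the cores microscopically, since coarse, irregular growth accompanies lost signal. Use the finest, most uniform coating that clearly improves intensity. Your format is untested, so let this comparison set the final value.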